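Reading quickly, I'd take weak antibody binding to mean little hydroxymethylcytosine in a DNA sample. But one antibody largely ignores this base when the cytosine across from it is unmodified, for reasons unknown. What I take from this is that a detector's response can depend on what lies beside its target.

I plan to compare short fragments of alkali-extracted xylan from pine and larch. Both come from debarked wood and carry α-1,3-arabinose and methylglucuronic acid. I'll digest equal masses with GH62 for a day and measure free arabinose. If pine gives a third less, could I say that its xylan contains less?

I would again be treating response as amount, though differing surroundings can hide equal amounts unequally. GH62 is my antibody, and the adjacent xylose is my opposite strand, with no shared mechanism implied. Pine might simply have its branches closer together.

In grass fragments, an arabinose flanked by a xylose bearing arabinose or methylglucuronic acid can outlast plentiful GH62, yet come off with GH51. Reports conflict, and conifers are an extrapolation, so I need to check. DNA strands can be melted apart, but my neighbours are covalently joined, so I'll change the enzyme. I'll run GH62 and GH51 separately on both woods and on isolated and adjacent standards. If GH51 erases the difference, I'll suspect spacing and examine it by tandem mass spectrometry.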